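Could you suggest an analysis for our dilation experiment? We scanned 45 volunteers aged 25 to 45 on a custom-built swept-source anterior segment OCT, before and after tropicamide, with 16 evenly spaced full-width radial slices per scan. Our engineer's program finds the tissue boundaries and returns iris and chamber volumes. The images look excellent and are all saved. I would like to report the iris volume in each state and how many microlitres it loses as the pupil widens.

Check and repair the program's boundaries before subtracting anything. Your instrument faces the same optics as commercial ones: pigment weakens the signal from the iris root, and the pupil edge merges with the lens. Excellent images can still yield an iris that is up to about a tenth too small. Subtraction cancels this only if the same amount is missed in both states, which you cannot assume when the iris changes shape.

1. Select a subset of volunteers covering your range of iris colours and angle widths. Include both scans from each, and display the boundaries on all 16 slices.
2. Give the root most of your attention, extending it to where iris meets ciliary body. It may need editing on nearly every slice, and its distance from the axis magnifies each omission.
3. Bring the outline to the pupil edge and to the outer border of the posterior pigment epithelium.
4. Put the angle recess at its real apex, as programs tend to set it too far back. Repair the front surface of the lens where needed.
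5. Ask a second person to review everything, since the root is uncertain even to experts.
6. Recalculate both volumes as V ≈ (π/16) Σ(A × r) over the 32 half-slices. Enter the outlined area A in mm² and its centroid's distance from the axis r in mm to obtain microlitres.
7. Look again wherever editing reduced the iris or moved the chamber by more than a few percent. The chamber usually falls by only about 1%.
8. Average the edited-minus-original differences separately for each pupil state. If they are consistent within a state, apply them to the remaining scans and label the results as estimates. If their scatter rivals the dilation effect, edit every scan.

Do not borrow the usual allowance of 3-3.5 µL. It applies to older eyes and particular commercial software, and may not suit your system.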